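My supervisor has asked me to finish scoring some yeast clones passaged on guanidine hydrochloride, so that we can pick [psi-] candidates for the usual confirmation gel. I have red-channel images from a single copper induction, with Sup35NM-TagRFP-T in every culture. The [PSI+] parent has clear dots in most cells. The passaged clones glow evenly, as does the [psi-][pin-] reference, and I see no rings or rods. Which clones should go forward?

Even red fluorescence would worry me if it came from Sup35NM-mCherry, which usually looks diffuse despite [PSI+], probably because its soluble fragments still glow. These cultures carry the TagRFP-T fusion, however, which reveals existing aggregates, and the parent's dots show that it did so in this induction. I can read the images in the ordinary way.

I will record the fraction of cells with foci in each clone, score those matching the negative reference as [psi-], and send them on to the gel as planned.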